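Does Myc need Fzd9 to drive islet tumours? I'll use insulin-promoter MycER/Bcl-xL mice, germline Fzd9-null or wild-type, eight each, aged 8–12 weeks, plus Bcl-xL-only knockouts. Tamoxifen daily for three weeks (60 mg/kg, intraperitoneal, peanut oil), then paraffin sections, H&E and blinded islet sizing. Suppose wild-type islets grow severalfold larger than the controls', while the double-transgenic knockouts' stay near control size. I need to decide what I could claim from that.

Let's start with what this switch was built on: adult beta cells with an active insulin promoter, normal tamoxifen handling and enough Bcl-xL to block Myc-induced death. Do our knockouts share those properties? Fzd9-null mice reach adulthood, we have no particular reason to expect altered drug handling, and the Bcl-xL-only knockouts will show whether their baseline islets are sound.

Could losing Fzd9 nevertheless reduce MycER expression or stability? To erase severalfold growth, it would have to hold MycER below its effective threshold through three weeks of daily dosing. Wnt signalling can regulate endogenous Myc, but our transgene uses the insulin promoter, and losing one of several Frizzled receptors is unlikely to silence that or eliminate the protein. Induction failure is therefore a remote explanation. Staining spare sections for nuclear MycER would document the point cheaply.

With comparable strain backgrounds, we could claim that Fzd9 is required for efficient Myc-driven islet tumour growth in this Bcl-xL-protected model over three weeks. Because the deletion is germline and our readout is size, we would leave open whether Fzd9 acts within beta cells, whether it supports proliferation or survival, and whether tumours are prevented permanently or delayed.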